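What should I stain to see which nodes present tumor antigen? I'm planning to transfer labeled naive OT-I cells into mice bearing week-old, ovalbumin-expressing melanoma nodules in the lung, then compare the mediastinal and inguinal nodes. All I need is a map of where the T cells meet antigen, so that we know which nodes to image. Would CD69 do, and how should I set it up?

Yes, CD69 will do. It falls short when people infer function from it, because established lung melanoma can activate CD8 cells while yielding few IFNγ producers, even in uninvaded nodes. That outcome differs across labs, so anyone claiming function should check IFNγ separately in their own mice.

You only need to locate antigen encounter. Harvest each node separately 24 hours after transfer, gate on live donor CD8 cells, and compare CD69 with the same nodes from unchallenged recipients. Image the nodes where it rises above that background.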